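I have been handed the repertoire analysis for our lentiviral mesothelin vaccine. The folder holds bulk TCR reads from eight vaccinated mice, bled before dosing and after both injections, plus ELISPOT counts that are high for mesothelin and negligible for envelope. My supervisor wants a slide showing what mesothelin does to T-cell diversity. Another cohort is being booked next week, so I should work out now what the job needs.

First I must get empty-vector mice into that cohort and have their blood sequenced alongside the vaccinees, with production, dose, route and timing all matched. Even a tenfold fall in diversity could happen without mesothelin. I am tempted to trust the envelope wells, but they only test one cytokine against a few peptides, while my reads count clones responding to anything.

Once depths are equal, I'll take D = exp(−Σ p ln p) over clonotype frequencies and set each vaccinee's log10(D_after/D_before) against the control values. Only the extra change counts toward mesothelin. If the groups overlap, the vaccine may still be working, so I'll also compare V/J usage and how much space clones above 1% occupy. Promising candidates will need multimer sorting.

I can't assume our vector's effect size, given how little evidence there is. I'll request buffer-only mice too, to see what handling and time do.

For now, my slide will describe changes after immunization and say that their source is unresolved. ELISPOT gets a separate panel showing that a mesothelin response exists.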